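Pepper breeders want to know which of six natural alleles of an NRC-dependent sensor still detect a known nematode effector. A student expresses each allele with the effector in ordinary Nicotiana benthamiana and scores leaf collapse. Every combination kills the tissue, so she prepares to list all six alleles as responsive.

1. What must she check first?

She should express each allele without effector in wild-type and nrc2/3/4 plants. Death confined to wild type implicates the host's NRC helpers, which foreign sensors can activate without recognizing anything.

2. Would a weaker promoter solve that?

It might not, because the troublesome helpers remain.

3. How should she then test recognition?

She should co-deliver allele, effector and a pepper NRC into the knockout. The helper must work with a known compatible pair and stay quiet with that allele when the effector is absent.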